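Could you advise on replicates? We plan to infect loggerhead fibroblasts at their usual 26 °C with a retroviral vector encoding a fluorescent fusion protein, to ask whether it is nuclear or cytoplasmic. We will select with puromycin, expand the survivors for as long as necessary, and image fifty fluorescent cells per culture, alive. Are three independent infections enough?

Fixation artefacts are the customary worry in localisation work, but your cells will be alive.

More striking is that a mammalian tool will operate at a temperature chosen for a reptile. Borrowed machinery can falter away from its native conditions, and these vectors do reach fewer turtle cells at 26 °C than during a night at 37 °C, probably because their enzymes need warmth.

To mislead you, though, that loss would have to enter your measurement. You are asking where a protein sits within cells that express it, and selection removes those that were missed. Poor delivery only lengthens the expansion. Infect at 26 °C as planned, and treat each of the three infections as one replicate.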